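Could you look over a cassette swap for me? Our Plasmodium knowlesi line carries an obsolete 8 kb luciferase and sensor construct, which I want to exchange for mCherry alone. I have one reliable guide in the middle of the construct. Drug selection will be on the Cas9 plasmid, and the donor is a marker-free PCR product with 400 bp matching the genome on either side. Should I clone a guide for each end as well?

Your homology begins 4 kb from the break on both sides, and at that range arm length matters a great deal. Extend both arms to 800 bp or more before cloning any guides. Distance costs less here than other organisms would suggest, probably because parasites that fail to repair die and leave the pool. Plan on about half the recovered parasites carrying the swap, whereas your present donor could give severalfold fewer. Support for that forecast is limited, so score mCherry once the culture has recovered and unintegrated donor has faded.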